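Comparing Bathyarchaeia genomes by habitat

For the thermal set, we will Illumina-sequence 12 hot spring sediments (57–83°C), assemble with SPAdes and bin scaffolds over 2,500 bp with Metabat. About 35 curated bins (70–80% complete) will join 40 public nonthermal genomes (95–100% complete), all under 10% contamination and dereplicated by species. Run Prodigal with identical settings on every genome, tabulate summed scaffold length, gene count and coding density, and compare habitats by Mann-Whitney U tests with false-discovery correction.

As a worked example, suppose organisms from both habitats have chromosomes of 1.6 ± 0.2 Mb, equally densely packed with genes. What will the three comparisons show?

Let's follow a 1.6 Mb chromosome from the hot spring to our table. Poorly covered regions, repeats and strain variation break the assembly. We discard pieces under 2,500 bp, and binning leaves behind others with unusual composition or coverage. At 70–80% completeness, we keep roughly 1.2 Mb. The same chromosome in the public set, at 95–100%, contributes about 1.56 Mb.

That gap of roughly 0.36 Mb is about twice the spread within either group, so with 35 and 40 genomes we will almost certainly detect it. Contamination could offset some, but under 10% cannot close it. Prodigal only counts genes in the sequence we kept, so at roughly one gene per kilobase we get about 1,200 against 1,560. Identical settings and false-discovery correction cannot remove this bias.

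Coding density behaves differently because we lose coding and total sequence together. Broken genes at scaffold ends and the loss of atypical regions could shift it slightly, but Prodigal calls partial genes, so we expect little change.

We will therefore most likely find significantly shorter assemblies and fewer genes in the thermal set, both by about 23%, with essentially no difference in coding density. This would look like thermal genome reduction even though the chromosomes are the same size. Before comparing habitats, we should divide length and gene count by each genome's fractional completeness, allowing for contamination, and check the result against public genomes fragmented and subsampled to 70–80%. In this example, both differences should then largely disappear.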